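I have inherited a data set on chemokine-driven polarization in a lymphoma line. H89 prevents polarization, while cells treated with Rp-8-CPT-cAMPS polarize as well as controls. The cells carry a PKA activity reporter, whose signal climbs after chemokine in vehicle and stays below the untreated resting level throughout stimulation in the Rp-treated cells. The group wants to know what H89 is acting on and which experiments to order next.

A split between these drugs can come about in two ways. H89 may be blocking another kinase, or the Rp compound may be losing its competition with cAMP once the cells are stimulated. The latter is possible even with Gi-coupled receptors, given that CXCL12 produces a quick, partly calcium-dependent cAMP rise in CEM T cells. If I only had evidence that the antagonist acted at rest, I would retest it with a third or a quarter as much chemokine.

Here, though, the reporter stays down during stimulation, in the very cells that polarize. It rises in vehicle, so it can detect activation. The antagonist is holding, and a weaker stimulus has no lost inhibition to restore. I can go straight to H89's other targets.

First, I will quantify the existing movies, calculating roundness as 4 × area/(π × major axis²) and expressing each response relative to that treatment's unstimulated value.

Second, I will run an H89 concentration series with a viability stain, since sick cells also fail to polarize.

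Third, I will list the kinases H89 is known to inhibit and keep those this line expresses. ROCK is a sensible first candidate because it controls actomyosin contraction. MSK1 and S6K1 are other known targets.

Fourth, I will test the candidates with chemically unrelated inhibitors at our usual chemokine dose, starting with Y-27632 for ROCK. Alongside that, I will check whether H89 lowers phosphorylation of a relevant substrate, such as MYPT1, at the concentrations that stop polarization.

Finally, I will confirm the best candidate by knockdown, because a second drug brings its own side effects.

For now, I will tell the group that polarization persists despite measured PKA suppression under these conditions, and that H89 probably acts through another target that we have yet to identify.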